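Acetone, used to wash fat off amine-coated magnetic particles, can also strip the fluorinated pollutants they have captured from milk, probably because the binding is partly hydrophobic. The extract collected afterwards then looks misleadingly clean.

My other reading concerned worms ground up without detergent. Spinning out debris also removes membrane-bound protein, sometimes more in one genotype, so a protein that has merely moved seems depleted. Both procedures put the target in the waste.

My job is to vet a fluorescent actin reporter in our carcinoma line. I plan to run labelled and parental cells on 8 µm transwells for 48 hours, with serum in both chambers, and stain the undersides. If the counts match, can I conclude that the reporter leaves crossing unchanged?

I too would be measuring one fraction, and when the groups divide differently between kept and discarded fractions, the comparison is distorted. My lower well corresponds to the acetone and the debris pellet. A reporter that binds actin might weaken anchoring, so matching counts could conceal extra crossing, and I would wrongly pass it as inert.

In long assays with serum on both sides, cells can cross and then drop off. I'll therefore count viable floating cells, fix the floor with 70% ethanol, and count about eight fields there. After scaling floor and underside counts to their areas, I'll add all three populations. Only matching totals, with comparable division and survival, would support unchanged crossing.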